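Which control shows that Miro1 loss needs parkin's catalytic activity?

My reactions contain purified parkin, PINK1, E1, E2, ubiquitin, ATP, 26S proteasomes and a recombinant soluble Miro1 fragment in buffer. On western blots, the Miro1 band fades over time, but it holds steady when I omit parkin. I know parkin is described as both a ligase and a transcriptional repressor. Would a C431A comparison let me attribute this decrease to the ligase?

Best answer: Most people would start with the catalytic-cysteine mutant, and here that is the right choice. It becomes misleading in cells, where changing C431 can also relieve transcriptional repression and restore a protein by increasing its synthesis. That is when moving intact parkin out of the nucleus helps. Your mixture contains a fixed supply of purified substrate and nothing to transcribe or translate, so repression cannot contribute.

Run wild type, C431A and a no-parkin control side by side. Use equal amounts of the two parkin preparations, check that both are soluble, and activate them identically. Sample at the same times and normalize each Miro1 band to its starting intensity. If wild type removes the band while C431A resembles the no-parkin reaction, the loss depends on ligase activity.

Include a reaction without proteasomes and inspect the whole lane. Ubiquitination alone can weaken the original band by shifting it upward, so this comparison tells you whether Miro1 is also being destroyed.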